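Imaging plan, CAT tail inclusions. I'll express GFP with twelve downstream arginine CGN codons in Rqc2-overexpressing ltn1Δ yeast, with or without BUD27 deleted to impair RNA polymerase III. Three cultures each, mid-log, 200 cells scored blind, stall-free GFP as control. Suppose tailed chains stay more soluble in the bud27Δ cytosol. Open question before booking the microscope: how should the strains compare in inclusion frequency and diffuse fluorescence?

Let's follow one chain. The ribosome makes GFP, stalls in the arginine run and splits. With Ltn1 absent, the chain escapes efficient ubiquitination, and abundant Rqc2 adds alanine and threonine. Once released, its GFP can finish folding and mature over tens of minutes, while its tail determines how readily it sticks to other chains. Because the barrel can stay folded within an aggregate, we can see both fates. If tailed chains stay more soluble in bud27Δ, more of them remain spread through the cytosol and fewer collect into foci.

Our chain also lives in a cell with reduced tRNA supply and slower growth. We might get less reporter synthesis or altered stalling, and fewer chains could mean fewer inclusions by itself. On the other hand, slower division dilutes protein less and gives it longer to mature. These effects could readily shift absolute brightness, but to reverse our prediction they would have to raise the tailed-chain load enough to overcome its greater solubility, and we have little reason to expect that. Stall-free GFP reports general expression changes, and comparing cells of similar total reporter fluorescence helps with the rest.

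Then our cell waits on a slide. Prolonged glucose or oxygen shortage can acidify its cytosol and promote condensation. However, its inclusions have accumulated over hours, and a few minutes in fresh medium are unlikely to create or erase the strain difference, so prompt imaging is enough.

We should expect a smaller fraction of bud27Δ cells with inclusions and a larger share of their fluorescence to be diffuse, while the BUD27 strain shows more foci. Stall-free GFP should remain diffuse in both. We can book the microscope, collect z-stacks and express diffuse signal as a fraction of each cell's total, since raw brightness need not rise.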